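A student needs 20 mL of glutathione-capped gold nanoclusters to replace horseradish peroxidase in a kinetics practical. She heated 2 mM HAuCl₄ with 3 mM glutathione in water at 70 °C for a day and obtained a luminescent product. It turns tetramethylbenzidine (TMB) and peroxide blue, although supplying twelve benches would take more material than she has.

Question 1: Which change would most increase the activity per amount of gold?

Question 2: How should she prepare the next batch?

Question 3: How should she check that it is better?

Answer 1: She should raise the mixture to about pH 10 with NaOH before heating it. Her present recipe runs near pH 2, which is customary for luminescent clusters but sacrifices most of the catalytic activity. She can expect growth in base to make TMB oxidation roughly 30 times faster. Size and ligand content are similar either way, so routine characterization would give her no warning. Gold oxidation state or ligand bonding may explain the difference, but the mechanism is unproven.

Answer 2: She should mix 14.72 mL of water with 2.00 mL of fresh 20 mM HAuCl₄, then quickly add 3.00 mL of 20 mM reduced glutathione. Next she adds 280 µL of 1 M NaOH, which is seven equivalents per gold, confirms that the pH is about 10, and adjusts it if necessary. Only then does she heat at 70 °C and 500 rpm for 24 hours. She should avoid borohydride and ethanol, which yield less active clusters. Finally, she exchanges the product into phosphate-buffered saline three times on 10 kDa centrifugal filters at 5,000 × g for 15 minutes and filters it at 0.22 µm. The cores should measure about 1.7 nm by electron microscopy.

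Answer 3: She should make a small unadjusted batch alongside, because the evidence is limited and the volumes are scaled up from small reactions. She then tests both at equal gold concentration in TMB with 1 M hydrogen peroxide at about pH 3. Even clusters grown in base need an acidic readout. Activity is the initial linear slope at 652 nm minus the slope of a cluster-free blank, and she should dilute if a trace bends early. Luminescence cannot substitute for this rate. If the gain is small, she should recheck the synthesis pH and screen several NaOH doses, bearing in mind that pH 10 may not be the optimum.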